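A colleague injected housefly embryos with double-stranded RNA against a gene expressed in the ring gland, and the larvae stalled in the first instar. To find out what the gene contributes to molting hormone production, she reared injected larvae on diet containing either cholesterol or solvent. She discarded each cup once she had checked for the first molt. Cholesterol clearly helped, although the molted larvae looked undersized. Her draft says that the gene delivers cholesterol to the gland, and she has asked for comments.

The larvae were undersized and were followed through only one molt. RNAi leaves some activity behind, and extra substrate raises hormone output, so cholesterol can carry most animals to the second instar even when the whole pathway is weak. Her observation fits that explanation as well as it fits poor delivery, and a smaller P value would not separate them.

I would repeat the feeding with a later endpoint and a hormone benchmark.

1. Give knockdown and control larvae solvent, cholesterol, 7-dehydrocholesterol, ecdysone or 20-hydroxyecdysone. Add 5β-ketodiol and 5β-ketotriol if available, and knock down the npc1a counterpart as a supply reference.
2. Keep every cup until just before controls pupariate, then record instar and size. Follow the cholesterol cups to see whether adults emerge.
3. Using third-instar fractions, calculate (precursor − solvent)/(ecdysone − solvent). A value near one means full rescue. There is no validated cutoff, so weigh differences against variation between cups. If ecdysone itself works poorly, fix that first.
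4. Read the compounds in pathway order. Essentially normal development on cholesterol would support her claim. A sudden jump to full rescue puts the last limiting step between two compounds, without clearing earlier steps. Steady improvement suggests broad weakening. If only ecdysone works fully and the late intermediates are missing, a later block and broad weakening both remain possible.
5. Measure the housefly counterparts of nvd, spok, sro, phm, dib and sad in dissected ring glands, since a small gland alone can lower whole-body transcript values. A higher hormone titer after cholesterol feeding would not establish a transport defect.

These patterns come from a few Drosophila knockdowns, so she should check doses and timing with her own controls. Differences in dose, uptake or stability can also produce a gradient, which makes the expression data necessary. For now, the draft can say only that cholesterol permits one additional molt.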